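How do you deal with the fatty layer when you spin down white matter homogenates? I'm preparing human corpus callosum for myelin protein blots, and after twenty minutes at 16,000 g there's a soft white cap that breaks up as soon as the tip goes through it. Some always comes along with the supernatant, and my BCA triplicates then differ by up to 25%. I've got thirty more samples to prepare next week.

I would dissolve that layer rather than try to avoid it. The cap is probably largely myelin, so discarding it risks losing variable amounts of your targets. Carried-over particles and lipid interference would also explain the BCA scatter.

1. Homogenise in about 20 volumes of 50 mM Tris at pH 7.4 with protease inhibitors, then add SDS to 2%. Leave out reducing agents until after the BCA.
2. Sonicate briefly and leave for 15 to 20 minutes at room temperature.
3. Spin at 16,000 g for 10 minutes at about 20 °C, since SDS precipitates in the cold. If a substantial cap remains, add more SDS buffer and repeat.
4. Collect from beneath any remaining film with a gel-loading tip, wipe the outside, and respin in a fresh tube.
5. Mix well and dilute about tenfold for the BCA, with matching buffer in the standards.

If you need a detergent-free or mild extract, keep it cold, draw from under the cap with a fine needle, and spin twice. If the BCA still scatters, precipitate an aliquot with methanol and chloroform and redissolve it in SDS.

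Before next week, try two spare pieces and blot any cap beside the extract for MBP and PLP to check recovery. Warm gel samples at 37 °C, because boiling aggregates PLP.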